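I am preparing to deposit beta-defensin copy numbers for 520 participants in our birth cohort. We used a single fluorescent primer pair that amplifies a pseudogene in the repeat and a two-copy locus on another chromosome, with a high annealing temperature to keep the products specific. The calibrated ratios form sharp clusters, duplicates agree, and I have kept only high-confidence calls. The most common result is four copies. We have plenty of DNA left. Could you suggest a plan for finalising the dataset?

Get independent measurements before calling these true copy numbers. A variant under either primer can silence one copy, particularly with a pseudogene target and stringent annealing. The sample then falls squarely into the next cluster down, and neither duplicates nor confidence scores will reveal it.

1. Retype the cohort, including the cleanest calls, at several sites, preferably in functional genes. Use multiplex ligation-dependent probe amplification or about three paralog ratio tests with non-overlapping primer sites and different references. Where independent markers agree, accept the count.

2. Subtract each new result from the original, keeping the sign. A subset at −1 suggests dropout, so investigate before averaging. Losing one reference copy should instead double the ratio.

3. Amplify discordant samples with primers outside the original sites, then clone and sequence the products. Expect the variant in about one of N target clones, where N is the true count, so high counts need many more clones. Confirm that variant clones fail under your assay conditions while normal clones amplify.

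4. Calculate q as missed copies divided by total copies. If variants are randomly distributed, the chance of undercounting is 1 − (1 − q)^N. For illustration, q = 0.02 gives about 8% at four copies and 15% at eight. Evidence on dropout rates is limited, and they vary with primers and population, so use your own estimate.

5. Compare your distribution with multi-marker data from similar populations. Inspect the rejected calls, because losing high-copy samples would pull it down further.

If you must deposit first, head the column "Copies detected by single-locus paralog ratio test" and enter the observed integers. Add a note that they are not independently confirmed and that primer-site variants can cause undercounting, usually by one copy. A three then means "3 detected, 4 not excluded." Do not raise anyone's call without evidence from that sample.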